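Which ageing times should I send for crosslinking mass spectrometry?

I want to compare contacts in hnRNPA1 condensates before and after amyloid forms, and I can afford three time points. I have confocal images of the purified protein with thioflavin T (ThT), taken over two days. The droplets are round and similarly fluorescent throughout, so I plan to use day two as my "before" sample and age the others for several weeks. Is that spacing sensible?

Condensates can keep their shape and ThT brightness while the sample forms amyloid. They glow from birth, probably because viscosity hinders dye rotation, so your "before" sample might already contain plenty of fibrils. How often this happens across proteins is unknown, so measure your own kinetics first.

Follow whole-well fluorescence from mixing, using 15 µM ThT in a sealed plate with constant temperature and agitation. Read every 15 minutes at 440 nm excitation and 485 nm emission, and subtract a dye blank. If the signal clearly exceeds control drift, let it plateau and calculate f = (F − F0)/(Fplateau − F0), where F0 comes from fresh condensates. Find the time at which f = 0.5 in several independent preparations.

Then collect your three samples before the rise, at that half-time, and on the plateau. The middle one represents half the signal change, which need not mean half the protein.

Before paying for mass spectrometry, use negative-stain electron microscopy to confirm that unbranched fibrils appear between the first and last points. Check dye-free samples too, especially if those are what you will crosslink.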